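Things labelled inactive often keep enough activity to matter. I've been reading about plant cells with an inducible gene for making the hormone auxin. Even without inducer, enough is expressed to promote growth into callus, so using those cells as the baseline hides the benefit.

Then there is the secreted protein GDF15. With its usual cleavage site mutated, one cell line still releases mature-sized product, possibly by cutting nearby. Both controls do what they supposedly can't.

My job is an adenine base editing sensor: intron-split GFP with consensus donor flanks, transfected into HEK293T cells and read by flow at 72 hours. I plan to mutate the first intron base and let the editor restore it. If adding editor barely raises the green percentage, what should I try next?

I too would be trusting an unmeasured off state, and any leftover function shrinks the apparent gain. My unedited sensor corresponds to the uninduced plant cells, and my substitution to the cleavage mutation, though no backup site need be involved. I could end up discarding a good guide.

With these flanks, one change at either donor base leaves many cells fluorescent, probably through residual splicing from abundant plasmid. Off requires both bases changed, or one plus a flank. So I'll design several two-hit versions that a single edit returns to a tolerated one-hit state. I'll clone their expected products too, transfect everything without editor beside the parent, with a transfection marker, and keep a pair showing background when off and strong signal when on.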